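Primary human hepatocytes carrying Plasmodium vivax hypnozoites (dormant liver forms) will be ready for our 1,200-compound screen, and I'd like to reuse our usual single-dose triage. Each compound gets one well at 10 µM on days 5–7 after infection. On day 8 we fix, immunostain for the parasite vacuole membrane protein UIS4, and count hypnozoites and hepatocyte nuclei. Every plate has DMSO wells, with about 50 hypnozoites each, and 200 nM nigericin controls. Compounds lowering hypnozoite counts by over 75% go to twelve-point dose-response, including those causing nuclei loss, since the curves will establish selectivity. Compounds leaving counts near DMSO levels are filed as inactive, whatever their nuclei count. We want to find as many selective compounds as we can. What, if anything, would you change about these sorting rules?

The aim is to miss as few selective compounds as possible, so the discarded wells deserve the closest scrutiny. Counting noise is a modest concern. Fifty hypnozoites implies a sampling error of about seven, and even with additional well-to-well variation, a compound that truly leaves twelve will rarely resemble DMSO. Advancing hits with nuclei loss is also sensible, since toxicity at 10 µM says little about selectivity at lower doses. Slow-acting compounds may be missed by day 8, but no re-sorting of these counts could recover them.

The inactive rule assumes that an unchanged count means surviving parasites. However, UIS4 staining shows that a vacuole membrane is present, whether or not its occupant is alive. For the count to fall, a killed parasite must be degraded or lost from the well, and degradation plausibly depends on a functioning hepatocyte. A compound that rapidly poisons the host could halt that clearance and leave stainable remnants. The readout may therefore be less able to register killing in damaged wells than in healthy ones.

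One might object that dying hepatocytes would detach and take their parasites along. Some will, and those compounds already advance. But a well that has lost many nuclei while keeping its hypnozoite count is precisely one where that has not happened. Nor does nigericin settle the matter, because it demonstrates clearance at 200 nM, a dose chosen to work, whereas the library is tested at fifty times that concentration. A potent compound could clear hypnozoites at 100 nM, yet appear inactive at 10 µM because it also kills the host. How often this happens is unknown, but such a compound would be among the most valuable, and the present rule would discard it permanently.

I recommend changing that one rule. File compounds as inactive only when both hypnozoite and nuclei counts are near DMSO levels. Treat substantial nuclei loss with retained hypnozoites as unresolved, and send those compounds to dose-response too, looking for clearance at concentrations that spare the hepatocytes.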